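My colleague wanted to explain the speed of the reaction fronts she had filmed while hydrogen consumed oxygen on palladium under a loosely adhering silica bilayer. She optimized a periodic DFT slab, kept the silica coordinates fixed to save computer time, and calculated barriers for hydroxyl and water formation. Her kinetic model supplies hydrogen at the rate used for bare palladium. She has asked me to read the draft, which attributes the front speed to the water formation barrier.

The attribution is not yet supported. Frozen silica cannot rise over adsorbates, so repulsion is probably overstated. It also occupies one assumed lateral position, and that choice can be worth around 0.7 eV in a single barrier. Simply releasing it would substitute another assumption, because a real sheet anchored over unreacted surface may be unable to slide.

I recommend rebuilding all states from the optimized slab in two series. In one, fix x and y for every silica atom and free z. In the other, free all silica coordinates and record the sliding. Relax the adsorbates and upper palladium layers throughout, and run nudged elastic bands within each series.

The hydrogen supply also needs replacing. Calculate entry through each silica layer, taking the highest point on the path as the transition state, and add water escape.

Then solve the kinetics separately for both series. Scale each step's forward and reverse constants together and watch the front speed. Hydrogen entry could control it even if the water barriers differ greatly. Her explanation stands if both models support it.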